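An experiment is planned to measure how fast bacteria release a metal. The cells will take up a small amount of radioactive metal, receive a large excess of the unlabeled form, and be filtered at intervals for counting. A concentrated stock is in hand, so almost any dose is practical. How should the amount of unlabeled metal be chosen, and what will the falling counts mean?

Counts follow label, so their decline equals label leaving minus label entering. The unlabeled chase competes with incoming tracer, which suggests that more is better. But label leaving equals total export multiplied by the labeled share of the exported metal. Because the chase is itself a dose of metal, neither factor is guaranteed to stay fixed.

More can indeed be slower. In zinc-replete, plasmid-free *Cupriavidus metallidurans* in buffer, initial net tracer efflux is roughly 40% slower with 1 mM zinc than with 0.1 mM. Overload is the likely reason. For that strain, pulse with 1 µM radiozinc for 20 minutes, then chase with 0.1 mM for 20 minutes.

The effect isn't established for other metals or species, so there you compare doses. Split one loaded batch between your usual chase and a tenfold lower one that still greatly exceeds the tracer. At each time, divide the cell counts by their value at the start of the chase. If the stronger dose consistently leaves a larger fraction, try the weaker one first, and report a net rate at that dose.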